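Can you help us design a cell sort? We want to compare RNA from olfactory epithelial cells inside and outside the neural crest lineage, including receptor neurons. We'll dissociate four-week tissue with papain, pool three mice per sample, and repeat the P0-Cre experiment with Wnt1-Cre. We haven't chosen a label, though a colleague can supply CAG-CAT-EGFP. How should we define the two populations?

Your outside population will be defined by missing signal, and your repeat could rely on that very same signal. An error in a shared step reproduces as faithfully as a real finding. Two antibodies can both miss a repeat protein that is present in mouse tissue, for instance, possibly because neither can reach its target.

For you, lineage cells could enter the negative tube in both experiments, making neuronal genes look characteristic of non-crest origin. CAG-CAT-EGFP can leave receptor neurons unlabelled beside bright neighbours with either driver, whereas P0-Cre with ROSA26-lacZ labels a subset. This isn't a uniform finding across labs, so check before sorting.

Try ROSA26-YFP as a candidate, comparing its neuronal labelling on sections with ROSA26-lacZ under the same driver. Confirm that it recombines at the stage when your Cre acts. Then put four-week cells from a germline Cre cross through your sorter. Use the negative gate only if nearly all receptor neurons in that control fall outside it.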